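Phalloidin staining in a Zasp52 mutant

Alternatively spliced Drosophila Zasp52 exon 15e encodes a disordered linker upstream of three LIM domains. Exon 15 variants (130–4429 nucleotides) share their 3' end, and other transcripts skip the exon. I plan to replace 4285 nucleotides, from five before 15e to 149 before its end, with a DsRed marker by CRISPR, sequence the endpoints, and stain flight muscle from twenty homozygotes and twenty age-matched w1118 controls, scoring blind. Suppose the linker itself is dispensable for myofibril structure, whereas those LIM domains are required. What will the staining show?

Let's follow the LIM domains from gene to Z-disc, since losing them could masquerade as a requirement for the linker. At the DNA level, we remove five intronic bases and 4280 of the exon's 4429. The LIM exons stay intact, but the 15e splice acceptor goes. With no acceptor leading into it, DsRed effectively sits in an intron.

Next, the polymerase has to cross the cassette. A polyadenylation signal in the sense orientation, or a cryptic acceptor, could end transcripts before the LIM exons. To deprive the muscle of LIM domains, though, it would have to capture much of the gene's output, including transcripts that normally splice past this region. Some loss is plausible, but near-complete capture is less likely without a strong acceptor, and we can avoid it by excising the marker.

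Then we splice. The 130-nucleotide variant survives, but with only 19 native bases upstream, so it may lose its branch point. If it is used, we lose 4299 bases relative to 15e and keep the frame. If it is skipped, we need care: 4429 is not a multiple of three, so simply joining 15e's usual neighbours would shift the frame, and those messages would probably decay. However, transcripts that naturally skip exon 15 keep their own splice sites and frames. Provided they encode the LIM domains in flight muscle, we have a continuing supply, and the likely cost is a reduced dose. Finally, phalloidin reports actin organisation, so we see that reduction only if it leaves too little protein to build the Z-discs.

Under our supposition, the likeliest result is essentially normal staining, with parallel myofibrils and regular sarcomeres resembling w1118. If we do see defects, we should check flight muscle by RT-PCR across the deletion and with a blot for LIM-containing isoforms before blaming the linker, because sequencing the endpoints cannot tell us what protein is made.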